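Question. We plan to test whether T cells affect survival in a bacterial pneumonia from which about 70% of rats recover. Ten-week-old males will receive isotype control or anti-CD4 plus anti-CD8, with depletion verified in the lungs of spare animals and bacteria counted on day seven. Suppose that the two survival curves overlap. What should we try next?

Model answer. Most people would suspect that the antibodies missed the lung, but the spare animals cover that possibility.

The weakness is that one large removal has been made to speak for the smaller removals within it. When components hold each other in check, one left behind can do harm that disappears once it too is gone. In yeast binding tests, for example, spectrin lacking its first domain barely binds a partner, yet binds strongly when one more helix is removed, probably because that helix masks the site.

Here the troublesome leftover would be whichever T cell subset remained after losing the other. No rat in our design is in that state, so we could dismiss two subsets that each affect survival.

Combined depletion is therefore an unreliable first screen. Virus-infected mice lacking both subsets can outlive those lacking either, although other models show no reversal, and in rats it is only a suspicion. To check, run isotype, anti-CD4, anti-CD8 and combined groups concurrently, sized for the single depletions. Compare each with control by log-rank test at 0.05/3. Maintain depletion through recovery, weigh daily, and count lung bacteria again at around three weeks. Abandon T cells only if the confidence intervals for all three depletions exclude effects worth studying.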